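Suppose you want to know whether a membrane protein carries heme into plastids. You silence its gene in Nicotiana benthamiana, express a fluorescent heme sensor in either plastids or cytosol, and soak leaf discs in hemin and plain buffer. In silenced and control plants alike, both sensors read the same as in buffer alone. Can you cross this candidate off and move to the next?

Look at the cytosol: it never moved. Without surfactant, hemin probably enters leaves poorly, so you may never have tested import. Instead, raise heme internally with 5-aminolevulinic acid (ALA) and lower it with gabaculine. EGFP/mKATE2 should fall and rise, respectively, in cytosol, plastids and mitochondria, though hardly in nuclei. Laboratories have had mixed results, so check hemin and ALA side by side. If only ALA works, suspect delivery. Keep your candidate, and interpret hemin import only once your delivery method shifts the cytosolic sensor against a matched vehicle control.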